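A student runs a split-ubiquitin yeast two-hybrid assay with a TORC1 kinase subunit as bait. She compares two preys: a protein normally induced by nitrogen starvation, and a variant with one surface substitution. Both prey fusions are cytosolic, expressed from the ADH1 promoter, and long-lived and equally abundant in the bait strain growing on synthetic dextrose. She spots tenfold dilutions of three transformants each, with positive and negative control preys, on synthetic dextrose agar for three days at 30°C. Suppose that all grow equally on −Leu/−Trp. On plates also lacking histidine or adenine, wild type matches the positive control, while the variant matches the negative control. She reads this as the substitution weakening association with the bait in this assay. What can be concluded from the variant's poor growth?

Growth on these plates reports association only if both preys are available to the bait and the cells are otherwise equally able to grow, so the question is whether anything else separates your two strains.

The protein's normal dependence on nitrogen starvation might suggest that it is scarce on synthetic dextrose. However, the ADH1 promoter bypasses that regulation, and both fusions are equally abundant and cytosolic in the bait strain. Nor can starvation be essential for a signal, since wild type gives one on this medium.

A TORC1 bait raises another possibility, because a prey that disturbs the kinase could slow growth regardless of the reporters. That should also show on −Leu/−Trp, where the dilutions grow equally. Agreement among three transformants also makes a clonal accident unlikely.

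The selective plates do differ from the conditions in which abundance was established, since cells short of histidine or adenine may reduce protein synthesis. But both strains arrive with equal pools of long-lived prey, and an interacting prey can activate the reporters before the cells are even spotted. Any later decline in starving cells would be expected to follow from reporter failure rather than cause it. Losing growth under both selections also argues against a peculiarity of either biosynthetic pathway.

Finally, the negative control shows that the bait does not activate the reporters by itself, while the positive control shows that it is functional. Because growth has a detection threshold, matching the negative control leaves room for residual binding. It also does not give an affinity change or show that the substituted residue contacts the bait directly, but the student claims neither.

Her reading therefore stands without further controls. The substitution weakens association with the bait in this assay, to a level indistinguishable from the negative control.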